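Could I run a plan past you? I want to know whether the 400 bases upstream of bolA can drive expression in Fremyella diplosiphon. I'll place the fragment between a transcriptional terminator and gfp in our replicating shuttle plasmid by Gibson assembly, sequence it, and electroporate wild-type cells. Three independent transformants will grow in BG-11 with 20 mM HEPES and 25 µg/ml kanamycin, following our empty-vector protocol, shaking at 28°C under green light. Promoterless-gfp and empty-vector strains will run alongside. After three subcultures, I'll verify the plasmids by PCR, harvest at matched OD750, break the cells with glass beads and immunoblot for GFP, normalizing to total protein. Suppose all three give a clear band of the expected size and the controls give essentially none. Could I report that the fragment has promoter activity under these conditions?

The first thing to consider is whether GFP could appear without transcription starting in your fragment. Read-through from the plasmid backbone is the obvious route, but the upstream terminator should suppress it, and any leakage would also appear in the promoterless strain. The fragment might improve translation of a leaky transcript, although that is unlikely to turn essentially nothing into a clear band behind a working terminator. Sequencing covers assembly errors at the junctions.

Timing and plasmid retention also look comfortable. Assuming roughly tenfold dilutions, three subcultures amount to about ten doublings and a thousandfold dilution of anything left from electroporation, on top of the initial selection. Kanamycin is reasonably stable at 28°C and does not absorb green light, while HEPES limits pH drift, so selection should last through each passage. Copy number might differ a few-fold among transformants, but that would change band intensity without explaining its absence from both controls.

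The host's pigments deserve a thought because phycobiliproteins can make up roughly a third to a half of soluble protein, far more than GFP, and green light favours phycoerythrin. That could complicate a fluorescence measurement. However, you are detecting GFP by antibody at about 27 kDa, whereas the main pigment subunits run at roughly 17 to 21 kDa. Some linker proteins run closer to GFP, but any cross-reaction would show in the controls too. Uneven breakage of filaments or imperfect OD750 matching could shift yields modestly, which normalizing to total protein handles well enough. Even a saturated band would not undermine a claim about presence or absence.

I would go ahead as planned. With the result you describe, I am confident that the risk of a false positive is low, and you could report that the 400-base fragment has promoter activity on this plasmid in F. diplosiphon under these conditions. That wording fits the evidence, since it does not depend on knowing the strength or regulation of the native chromosomal promoter.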